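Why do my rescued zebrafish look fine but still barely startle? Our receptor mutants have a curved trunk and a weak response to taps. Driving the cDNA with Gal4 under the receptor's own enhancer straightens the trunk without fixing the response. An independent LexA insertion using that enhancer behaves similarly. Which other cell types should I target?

Check the drivers before adding cell types. Both contain the same enhancer fragment, which could itself weaken startle while sparing the trunk, hiding a successful rescue twice. Tap-test receptor-normal larvae carrying each driver without an effector, at the rescue copy number, beside nontransgenic siblings. If carriers respond poorly, your rescues cannot show that cells are missing. Repeat with an unrelated enhancer that covers the same neurons and is harmless alone, omitting the original fragment. Evidence for this artifact is slim and comes from flies, so let those controls decide.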